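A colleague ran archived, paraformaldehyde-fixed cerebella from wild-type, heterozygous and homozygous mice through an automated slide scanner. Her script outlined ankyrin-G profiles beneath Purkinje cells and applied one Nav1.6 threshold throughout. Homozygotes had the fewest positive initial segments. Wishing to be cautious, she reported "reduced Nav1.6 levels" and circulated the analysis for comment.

Even that wording goes too far. A shared threshold cannot correct staining that misses channel more often in one genotype. With glyoxal fixation and a better antibody, virtually all segments may prove positive in every group.

She should prepare glyoxal-perfused animals, select an antibody that labels nearly every wild-type segment, and rescan. Both changes are advisable because their individual effects remain unresolved. Her script should target Kv1.2-positive pinceaux, once confirmed in all genotypes, since dense granule layer ankyrin-G confuses identification. She can then compare each animal's percentage of enclosed segments showing Nav1.6.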